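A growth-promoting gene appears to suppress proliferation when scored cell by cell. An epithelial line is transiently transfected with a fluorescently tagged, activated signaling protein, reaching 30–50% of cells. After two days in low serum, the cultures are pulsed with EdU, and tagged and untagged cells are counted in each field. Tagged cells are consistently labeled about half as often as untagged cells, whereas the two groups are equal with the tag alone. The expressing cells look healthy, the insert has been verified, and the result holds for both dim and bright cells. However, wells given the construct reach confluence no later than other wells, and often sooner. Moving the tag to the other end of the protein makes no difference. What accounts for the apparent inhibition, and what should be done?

Most likely the construct is stimulating the untagged neighbors. If expressing cells release a mitogen but respond poorly themselves, perhaps through negative feedback, your internal control rises and they look inhibited by comparison. That fits the earlier confluence, and in low serum, 30–50% transfection could easily supply the whole well.

First, reanalyze your counts as absolute EdU-positive percentages, comparing each population with its counterpart in tag-only wells. Untagged cells should be higher in construct wells. If tagged cells match or exceed their controls, nothing is being inhibited. If they fall below, there is also a cell-autonomous effect, such as oncogene-induced arrest, so stain for p21.

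To confirm, put filtered, 24–48 hour low-serum conditioned medium from construct and tag-only wells onto starved, untransfected cells, then pulse with EdU 18–24 hours later. EGFR ligands such as amphiregulin are good first candidates, testable with a neutralizing antibody or about 1 µM erlotinib on the recipients. If the medium does nothing, mix 1–5% expressing cells with untransfected ones and look for extra labeling around them, which would suggest a short-range or contact signal.

From now on, use separate tag-only wells at matched density as your baseline, add an inactive mutant, and count total cells before confluence.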